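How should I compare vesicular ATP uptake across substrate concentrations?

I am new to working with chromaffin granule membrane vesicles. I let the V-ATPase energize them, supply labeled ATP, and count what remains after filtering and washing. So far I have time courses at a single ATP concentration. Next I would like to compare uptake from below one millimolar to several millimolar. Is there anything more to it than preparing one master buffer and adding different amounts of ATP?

Best answer: Yes, each ATP concentration needs its own chloride concentration. Chloride stimulates uptake up to a peak and then inhibits it, and that peak moves higher roughly linearly between 0.5 and 8 mM ATP. One master buffer can thus inhibit your low-ATP samples or underactivate your high-ATP samples, and a Km obtained from it describes only that chloride level.

1. Pick your ATP concentrations and maintain them with creatine phosphate and creatine kinase, since little accumulates without regeneration. Do not substitute the pyruvate kinase system, because around 20 µM phosphoenolpyruvate cuts transport in half.

2. List all the anions, including those from pH adjustment. About 3 mM sulfate or phosphate also halves uptake, and bromide mimics chloride at lower concentrations. Add magnesium as acetate, using 5 mM for 1 mM ATP, and balance salts with acetate or gluconate, which are tolerated at 100 mM.

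3. For each ATP level, assay 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride. Subtract matching concanamycin or bafilomycin blanks, as over a third of the signal can be independent of the pump.

4. Fit the peak positions to optimal chloride = a + b × [ATP], and use the line to choose buffers without extrapolating. Expect roughly 5 mM at 1 mM ATP and 10 to 20 mM at 4 to 8 mM ATP.

5. Follow the voltage with oxonol V. Around two thirds of the response should survive at 100 mM chloride, where transport has practically stopped. Ammonium or nigericin will not bring uptake back, so the remedy is less chloride.

6. Include a chloride-free sample with potassium acetate and nigericin. It should show substantial uptake, since chloride is a regulator that transport can do without.

These guide values come from modestly replicated bovine work, so trust your own titrations over them. The reason for the shift is unknown, and a contribution from free magnesium remains possible.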